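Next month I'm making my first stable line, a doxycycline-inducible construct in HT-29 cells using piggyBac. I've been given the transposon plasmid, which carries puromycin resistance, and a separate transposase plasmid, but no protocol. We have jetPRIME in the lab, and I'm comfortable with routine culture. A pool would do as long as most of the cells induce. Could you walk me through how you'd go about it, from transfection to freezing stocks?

I'd cotransfect the two plasmids, select a pool in puromycin and check induction before freezing. Allow about four weeks.

First check that your transposon also encodes the Tet transactivator (rtTA), since some systems supply it separately. Test the cells for mycoplasma and run a puromycin kill curve from 0.25 to 5 µg/mL, choosing the lowest dose that kills everything in three to five days.

- The day before, seed about 400,000 cells per well of a six-well plate, aiming for 60 to 70% confluence. Dissociate thoroughly, because HT-29 clumps transfect poorly.
- For each well, mix 1.5 µg transposon and 0.5 µg transposase in 200 µL jetPRIME buffer. Add 4 µL reagent, vortex, wait ten minutes and add to cells in complete medium. Change the medium after four to six hours.
- Transfect three wells, and include no-transposase and untransfected controls.
- At 48 to 72 hours, split into puromycin. Refresh it every two to three days for 10 to 14 days. You should see far more colonies with transposase than without.
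- Pool the survivors, ideally a hundred colonies or more, to average out insertion effects.
- Test 0, 10, 100 and 1,000 ng/mL doxycycline for 24 to 48 hours. Use flow or immunofluorescence, since a blot can't tell you what fraction responds.
- Freeze six to ten early vials of uninduced cells, at one to two million each in complete medium with 10% DMSO. Cool slowly to minus 80°C, transfer to liquid nitrogen and test-thaw one.

Use tetracycline-free serum throughout, because leaky expression can select against your best inducers. For longer inductions, replace doxycycline every 48 hours and include treated parental cells as a control.

If you get few colonies, check delivery with a GFP plasmid, then scale up or electroporate. If only a minority induce, sort briefly induced cells if there's a fluorescent marker, or screen a dozen clones.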